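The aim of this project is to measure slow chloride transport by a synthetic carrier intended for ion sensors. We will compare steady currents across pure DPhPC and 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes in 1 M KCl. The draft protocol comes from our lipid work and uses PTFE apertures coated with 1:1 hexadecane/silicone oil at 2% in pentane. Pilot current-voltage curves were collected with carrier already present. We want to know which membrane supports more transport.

We will first replace the aperture coating with 4% v/v hexadecane in pentane for both compositions, using films and chambers free of silicone. The hybrid is reported to leak in the presence of silicone oil, although DPhPC is unaffected. A carrier produces a smooth current that resembles leakage, so the draft protocol could credit the hybrid with transport that never occurred.

Each aperture will receive one drop and dry for approximately two minutes. We will introduce buffer, spread the membrane material at 5 mg/mL in pentane, and lower and raise the solution across the aperture. Measurements will begin after five to ten minutes of equilibration.

Every membrane will be assessed without carrier. Capacitance will be used to reject oil plugs, and background conductance will be calculated from steady currents as G = [I(V) − I(0)]/V. The provisional acceptance limit will be 0.1 nS, to be tightened if the carrier signal is similarly small. Values from rejected membranes will also be recorded.

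We will validate the choice of coating in our own electrolyte. The incompatibility has been described only qualitatively, for one short copolymer at apertures near 100 µm in 150 mM NaCl. More concentrated salt should drive more current through a leak, but this is an inference. Several independent carrier-free membranes will therefore be made for all four combinations of composition and coating. Re-forming on an already coated film will not count as changing the oil. Elevated conductance peculiar to hybrids with silicone oil will be read as incompatibility, whereas elevation under both coatings will prompt examination of the blend and buffer.

Carrier will then be added to accepted membranes on hexadecane. The outcome will be each membrane's rise in conductance above its own background, compared between compositions at equal carrier concentration. The pilot curves will be left out of this estimate because they lack the baselines needed to separate transport from leakage.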